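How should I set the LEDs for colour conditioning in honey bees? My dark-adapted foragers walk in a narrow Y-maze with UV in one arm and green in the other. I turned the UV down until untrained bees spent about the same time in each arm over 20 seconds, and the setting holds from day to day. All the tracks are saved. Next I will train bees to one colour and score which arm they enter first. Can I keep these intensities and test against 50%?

Time in an arm combines how many bees enter with how long they stay. Ignoring switches, equal time means pUV × dUV = pG × dG, where p is the fraction entering and d is the mean stay. Bees seldom leave UV, so you have probably dimmed it until fewer go in. Despite UV's reputation, expect perhaps only a third to enter it first, which would make untrained bees look trained to green.

Since you will score first entries, calibrate on those. Run several intensity ratios, fit the fraction entering UV first against log ratio, and take the point where it equals 0.5. Confirm with fresh bees, requiring the confidence interval to lie within a margin chosen beforehand. This match is untested and should leave excess time in UV.

The explanation from longer stays is also unproven, so check your saved tracks. Count first entries and plot each arm's occupancy every second. An early green lead that UV overtakes reveals cancelling biases. If you keep your settings, replace 50% with the first choices of controls given the same light exposure.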